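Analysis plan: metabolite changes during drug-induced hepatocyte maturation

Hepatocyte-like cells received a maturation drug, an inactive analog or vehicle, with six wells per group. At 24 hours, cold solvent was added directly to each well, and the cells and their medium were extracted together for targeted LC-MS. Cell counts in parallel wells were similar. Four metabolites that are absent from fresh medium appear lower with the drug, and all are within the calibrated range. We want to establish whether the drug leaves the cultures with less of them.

A decrease needs special handling when cells are separated from their medium before extraction. In that design, an exported metabolite disappears from the pellet and may be too dilute to appear in the medium table, so relocation can pass for loss. Here each extract contains the entire well. Movement across the cell membrane cannot change the measured total, and we will read a confirmed decrease as net depletion in the ordinary way.

We will normalize peak areas to internal standards, convert them to amounts per well using the calibration curves, and log-transform the amounts. Each metabolite will be compared across the three groups by one-way ANOVA, with false discovery rate control across the whole panel, followed by Tukey's test. The well will be the unit of replication.

We will report drug-to-vehicle and drug-to-analog ratios with confidence intervals. Metabolites significantly below vehicle will be described as depleted, and we will state whether the analog shares the effect. No separate search of medium for the missing material is needed. These totals cannot distinguish slower synthesis from faster consumption, which would require labeled precursors.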